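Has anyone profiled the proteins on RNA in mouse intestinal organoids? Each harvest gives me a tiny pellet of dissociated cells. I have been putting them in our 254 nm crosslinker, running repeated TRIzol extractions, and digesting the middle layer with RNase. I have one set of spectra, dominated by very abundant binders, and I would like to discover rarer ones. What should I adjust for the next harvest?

Switch to 0.1% formaldehyde in PBS for 10 minutes at room temperature, and quench with 125 mM glycine for 5 minutes. Keep your three extractions and the RNase digestion, then recover protein from the organic phase of one further separation.

UV apparently couples only a minor fraction of each binder to RNA, so with a tiny pellet the rarer proteins can fall below detection. Light fixation holds on to considerably more protein through the extractions, which makes it the better choice for discovery from scarce cells.

Organoids are an extrapolation, though. The method's selectivity rests on a short marker panel in HEK293T cells, and it is not established for tissues or heavier fixation. Pool enough material for a trial with four arms: formaldehyde, UV, no crosslinking and no RNase. Load equal fractions and proceed if SRSF1 and hnRNP C are stronger with formaldehyde, depend on digestion, and come without histone H3 or actin.

Remove glycoproteins from your results, since they reach that layer without RNA. Treat new hits as RNA-associated until a UV experiment shows direct binding.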